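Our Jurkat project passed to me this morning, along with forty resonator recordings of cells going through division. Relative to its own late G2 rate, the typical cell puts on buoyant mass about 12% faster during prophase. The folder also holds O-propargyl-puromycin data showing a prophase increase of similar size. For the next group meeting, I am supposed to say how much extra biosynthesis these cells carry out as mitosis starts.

The matching increases are tempting, but they may have different causes. Prophase swelling can bring in enough solute to explain 12%. So I'll book fresh recordings, vehicle versus 10 µM EIPA added ninety minutes before mitosis and left in, and pulse-label both groups. EIPA is little tested for this purpose, so I must see swelling suppressed and G2 growth intact. Losing the 12% with labelling unaffected would make it swelling-associated. Keeping it would support biosynthesis, while weaker labelling would leave me undecided. Until then, my slide will say only "mass accumulation".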